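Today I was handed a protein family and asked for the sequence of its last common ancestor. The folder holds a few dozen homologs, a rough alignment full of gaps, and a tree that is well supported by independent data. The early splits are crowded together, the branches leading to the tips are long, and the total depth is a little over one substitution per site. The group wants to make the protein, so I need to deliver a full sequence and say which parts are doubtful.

The usual move would be to feed the good tree to a phylogeny-aware aligner, but a correct guide tree can damage exactly the node I need. In families like this, it helps PAGAN and Clustal Omega at most nodes yet hurts them near the root. PRANK gains throughout. The cause isn't established, so I have to choose by program and by target.

First I'll confirm the height, shape and gap frequency from the rough alignment and mark the root. Trouble becomes likely around 0.05 indels per substitution. If that rate came with a height near 2, or the rate were about 0.125 at my depth, I'd warn the group that any aligner will probably get most of the root wrong.

My primary alignment will come from MAFFT, whose accurate modes tend to beat even guided PRANK at the root. One alignable domain calls for L-INS-i (`--localpair --maxiterate 1000`), and several call for E-INS-i (`--genafpair --maxiterate 1000`). I'll skip default FSA.

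For a second opinion I'll run PRANK with our tree, since it balances insertion and deletion errors best. Should anyone insist on PAGAN or Clustal Omega, it gets to build its own guide.

Both alignments then go, untrimmed, into marginal reconstruction with indels inferred by likelihood. At this stage I always use our trusted tree.

Next I'll compare the roots, flag every disagreement, and check their lengths against each other and the modern proteins. An oversized root suggests underalignment, where homologous residues land in separate columns and probably turn into extra ancestral residues. Reconstruction seems more forgiving of overalignment.

These preferences come only from idealized simulations. If the choice is close, I'll simulate on our tree with plausible indel rates, run each pipeline, and align each inferred root to the true one. Accuracy is 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. I'll score the root alone, because an average over nodes could conceal its failure.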